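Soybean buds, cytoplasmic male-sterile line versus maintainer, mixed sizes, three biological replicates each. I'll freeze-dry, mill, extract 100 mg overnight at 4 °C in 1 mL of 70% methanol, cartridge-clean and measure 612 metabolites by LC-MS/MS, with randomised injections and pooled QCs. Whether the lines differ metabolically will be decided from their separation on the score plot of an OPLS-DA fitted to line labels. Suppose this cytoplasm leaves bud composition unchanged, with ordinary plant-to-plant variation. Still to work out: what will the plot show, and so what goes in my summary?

I'll start with whether the handling could create a difference. Freeze-drying loses volatiles, milling can warm the powder, overnight aqueous methanol allows some oxidation and residual enzyme activity, and the cartridge retains some compounds. All of these alter the profile, but buds of the same composition should be altered alike. Randomised injections keep drift from tracking the lines. Mixed bud sizes could matter if one line contributed consistently older buds, but with comparable sampling they mostly add scatter.

That leaves what the model does with scatter. I have six samples and 612 variables, and I am telling OPLS-DA which samples belong together. For any one metabolite with no true difference, the chance that all three sterile samples fall above or below all three maintainers is two in twenty. So I expect roughly 60 metabolites to separate the lines perfectly by accident. The model will weight those heavily and move much of the within-line variation onto its orthogonal axis. That is ample to produce a convincing gap, and tight pooled QCs offer no protection because they only show analytical precision.

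Could validation rescue the decision? Cross-validated Q² is unstable with six samples and can look respectable by chance. There are also only ten distinct ways to split six samples into two groups of three, so an exact permutation test of separation cannot give a p-value below 0.1.

I therefore expect two cleanly separated groups, probably with R²Y near one, even though the cytoplasm changes nothing. My planned rule would wrongly declare a difference. My summary should say, "OPLS-DA separation is expected with or without a metabolic difference and is not evidence that the lines differ." I'll instead show PCA, the fits for the other nine splits, and metabolite effect sizes with false-discovery correction. Under this supposition, those should show no consistent grouping by line, similar separation with false labels, and few or no significant metabolites, which I would report as no difference detected.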